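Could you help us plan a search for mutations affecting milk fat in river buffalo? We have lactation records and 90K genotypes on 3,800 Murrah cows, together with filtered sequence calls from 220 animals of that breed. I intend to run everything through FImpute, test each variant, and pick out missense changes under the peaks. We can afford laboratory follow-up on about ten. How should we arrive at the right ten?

Imputed genotypes are only as good as the nearby array markers' ability to tell haplotypes apart. Where markers are scarce and sequence variants unusually plentiful, FImpute may give poor calls or quit the chromosome altogether. Your ranking would inherit either problem.

Before running anything, plot both densities in 1-Mb intervals against each chromosome's median. Note the marker-starved intervals, particularly those packed with variants. This takes judgement, because there is no tested cutoff.

If a chromosome crashes, take its most extreme stretch out of the reference, cow genotypes and map, reset the indices, and relaunch. That stretch remains untested for milk fat.

Keep the other intervals annotated. Split your sequenced buffalo into five groups, and impute each from its 90K sites using the other four. Avoid spending follow-up money where the interval's correlation with true genotypes is below about 0.7.

You could instead use Eagle and Minimac3, starting with R² above 0.4 and tuning that through the same validation. However, this filter may remove over half of missense variants, so review the rejected ones under each peak before choosing your ten.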